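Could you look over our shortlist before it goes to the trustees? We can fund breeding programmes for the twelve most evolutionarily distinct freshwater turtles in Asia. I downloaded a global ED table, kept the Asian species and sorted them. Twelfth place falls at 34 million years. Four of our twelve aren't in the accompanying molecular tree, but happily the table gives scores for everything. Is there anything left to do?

Yes. Those four scores must have been imputed, so find out how, and flag all other imputed candidates. Scores calculated from an incomplete tree can hold up well, whereas genus or family means tend to overshoot and sharing out relatives' ED tends to undershoot. Even a hybrid that is accurate on average may inflate turtle scores. You could therefore be both admitting and excluding the wrong animals.

Take the best-sampled dated phylogeny of all turtles, fix its topology, constrain missing species to their genus or family, and sample complete trees using PASTIS with MrBayes. Run picante::evol.distinct with type = "fair.proportion" on each. Rank by median ED, then select the Asian freshwater species and record how often each reaches your twelve. Labs disagree about these biases, so plot old against new scores by method to check yours.

If that is impossible, rank the tree-derived scores and judge the others independently. A split from the closest living relative older than your cutoff supports admission. Tell the trustees that species without evidence either way remain unresolved.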